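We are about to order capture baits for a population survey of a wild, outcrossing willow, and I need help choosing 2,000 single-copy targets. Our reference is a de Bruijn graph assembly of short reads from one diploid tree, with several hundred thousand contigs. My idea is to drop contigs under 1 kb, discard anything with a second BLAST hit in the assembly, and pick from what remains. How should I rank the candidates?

Hold the order until you know that one locus appears once in this reference. With heterozygosity near 1% or higher, a badly fragmented assembly can carry roughly 50% surplus sequence, largely as short redundant pieces, yet have real gaps. Your BLAST rule would reject good loci for matching their own alleles, and the length filter would discard still more real sequence.

1. Derive haploid size, heterozygosity, and expected coverage from the reads' k-mer histogram.

2. Realign those reads to the unfiltered contigs, deduplicate, and call SNPs. This is the key test: too much sequence, too few SNPs per base, and low depth together indicate redundancy.

3. Try several neighbouring assembler settings, as one notch can separate success from failure. No setting is known to be safe for willow, so repeat the test on each. Use a contiguous result that fits the histogram and shrinks little between 200 bp and 1 kb cutoffs.

4. Run your uniqueness search there, and favour targets with ordinary depth. Exclude those with both elevated depth and elevated SNP density, which may be collapsed paralogs.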